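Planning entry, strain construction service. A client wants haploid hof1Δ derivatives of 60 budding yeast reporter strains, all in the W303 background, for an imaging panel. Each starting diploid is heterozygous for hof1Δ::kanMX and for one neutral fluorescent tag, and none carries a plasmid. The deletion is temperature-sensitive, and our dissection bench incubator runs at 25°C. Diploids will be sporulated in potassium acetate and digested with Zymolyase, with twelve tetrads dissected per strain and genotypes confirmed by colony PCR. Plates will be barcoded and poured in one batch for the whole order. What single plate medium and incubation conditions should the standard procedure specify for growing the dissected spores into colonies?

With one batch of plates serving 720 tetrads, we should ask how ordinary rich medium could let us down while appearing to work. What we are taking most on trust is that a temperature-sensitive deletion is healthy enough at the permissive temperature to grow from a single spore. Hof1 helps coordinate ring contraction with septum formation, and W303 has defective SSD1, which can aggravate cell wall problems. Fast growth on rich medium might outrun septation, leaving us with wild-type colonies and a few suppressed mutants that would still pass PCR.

None of this establishes that rich medium actually kills the spores, or that slower growth would save them. Still, what do we lose by avoiding it? Synthetic complete agar supplies every W303 requirement and costs perhaps a couple of days, against the possibility of repeating 720 dissections. There is no plasmid to select, and leaving out G418 preserves the sisters that show whether mutants are missing.

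The size of the difference could only be learned by trying both. In this background it turns out to be stark: hof1Δ spores typically give no colonies on YPD at 25°C, while most grow on synthetic glucose medium, though more slowly than their sisters. Our septation and SSD1 explanation remains a guess. Counting mutant and wild-type colonies from a few tetrads on each medium would display the effect.

We'll specify nonselective synthetic complete agar with 2% glucose and all W303 supplements, including adenine, at 25°C for five to seven days. Since rich medium also risks harming established mutants, we'll patch the segregants onto the same synthetic plates.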